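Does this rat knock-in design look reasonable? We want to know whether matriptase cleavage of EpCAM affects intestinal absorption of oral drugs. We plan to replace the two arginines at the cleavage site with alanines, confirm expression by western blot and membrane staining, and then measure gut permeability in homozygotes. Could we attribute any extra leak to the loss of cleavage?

Best answer: Your permeability readings will reflect both lost cleavage and anything else the substitutions disturb. In mice, R80A/R81A causes severe leak and early death, much like deleting EpCAM, despite normal abundance and localization. Your checks would miss that.

Changing only Arg80 to glutamine or leucine blocks most excess cleavage in mice, with milder, later disease. Rats may differ, so make the equivalent single substitution and blot intestine for cleavage. Compare survival, histology and permeability with wild-type littermates, EpCAM knockouts and intestinal matriptase knockouts. Drop the allele if it resembles the EpCAM knockout.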